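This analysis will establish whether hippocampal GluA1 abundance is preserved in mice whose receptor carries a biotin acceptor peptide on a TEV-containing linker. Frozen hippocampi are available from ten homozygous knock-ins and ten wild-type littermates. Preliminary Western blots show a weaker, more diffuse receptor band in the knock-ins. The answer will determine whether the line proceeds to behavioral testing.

The conventional comparison of untreated lysates assumes equal detection of tagged and native receptor, yet a few kilodaltons of tag can smear the band and produce a significant false deficit. Neither a distant epitope nor wider densitometry boxes rules this out. Our primary outcome will therefore be measured after tag removal.

Lysates will be prepared without heating, SDS or cysteine-alkylating inhibitors. Each mouse will supply a TEV aliquot and an identically incubated mock aliquot. Pilot digestion will start at 1:50 TEV to protein by mass, pH 8, 1 mM DTT and 30°C for one hour, increasing until one tag-free band runs near wild type.

All four conditions will be denatured, blotted together and probed for retained GluA1. Using whole-region signals normalized to loading, we will divide the knock-in mean by the wild-type mean for each treatment, with confidence intervals across mice.

A ratio rising to about one after cleavage will indicate a detection artifact, and one remaining low will support real depletion. TEV must leave wild-type signal unchanged. Because the precedent is a single protein, native GluA1 immunostaining will provide confirmation.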